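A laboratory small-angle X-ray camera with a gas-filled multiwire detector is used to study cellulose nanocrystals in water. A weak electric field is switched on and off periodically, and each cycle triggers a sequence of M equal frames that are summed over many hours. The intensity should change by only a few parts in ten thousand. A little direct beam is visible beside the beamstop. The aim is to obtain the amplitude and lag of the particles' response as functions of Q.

The correction follows from listing what enters frame k. Let B(Q) be the static intensity and s(Q,k) the particles' response.

A wire detector may also change its response with frame number. Write the fractional change in pixel p as e(p,k). If its phase shifts from row to row, it largely cancels around an evenly lit ring. Leaked beam, however, lights only a few pixels, so their modulation does not cancel, and it spreads along their wires. Call the resulting contribution A(Q,k), which tends to grow toward low Q. Then

I(Q,k) = B(Q) + s(Q,k) + A(Q,k) + noise.

Summing cycles reduces the relative noise but preserves A, which repeats each time. Subtracting the cycle mean, shown by brackets, gives

Z(sample) = I − ⟨I⟩ = (s − ⟨s⟩) + (A − ⟨A⟩).

Only the static part has gone. Dividing by the beam spot does not help either. The spot varies as 1 + t(k) + e(spot,k), where t is the true transmission change, so division adds a false term of about −B(Q)e(spot,k).

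We therefore need a measurement containing A without s. Minimize leakage, then record the suspending liquid with the same field cycle, trigger, frames, geometry and beamstop, and with comparable statistics. Scale each run by a single factor so that both are on a common scale. The blank gives Z(blank) = A − ⟨A⟩, and hence

Z(sample) − Z(blank) = s − ⟨s⟩.

To reduce noise, compute C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M) for each run. These sums are linear, so subtract the blank's coefficients to obtain ΔC and ΔS. The fundamental has amplitude √(ΔC² + ΔS²) and phase atan2(ΔS,ΔC). Subtracting amplitudes alone fails when the phases differ. Add harmonics only if the residuals require them.

The derivation assumes that A is equal in both runs. Cross-check by fitting the sample alone with a signal model plus a smooth background varying in Q and time, and treat disagreement as systematic uncertainty. Evidence for the effect comes from one neutron detector, so use your blank to establish whether it matters on this camera.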